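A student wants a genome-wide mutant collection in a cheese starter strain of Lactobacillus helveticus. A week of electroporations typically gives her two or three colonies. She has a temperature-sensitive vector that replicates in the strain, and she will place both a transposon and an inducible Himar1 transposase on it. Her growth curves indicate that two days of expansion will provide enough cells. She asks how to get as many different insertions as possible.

Question 1. The usual approach is to pick the strongest enzyme and treat a transformant as proof that it is tolerated. What is the flaw?

Answer. A colony shows only initial survival. Transposase made before induction can destroy donor plasmids or interrupt essential genes throughout expansion. She needs the strongest enzyme that her strain can maintain until the library is made.

Question 2. Which enzyme should she try first?

Answer. She should try hyperactive C9, because her expansion is short and her plasmid is temperature-sensitive. Adding a riboswitch now could cost effort and insertions. Hosts differ for unknown reasons, so she should grow transformants under selection next to an empty-vector strain for at least the whole production period.

Question 3. What if they dwindle while strains with only the transposon or only the transposase flourish?

Answer. She should restore glutamine 131, leaving E137K, and regulate it with both a promoter and a riboswitch, as one would from the outset in Chlamydia. After confirming stability, she can induce a larger culture to compensate for lower activity.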